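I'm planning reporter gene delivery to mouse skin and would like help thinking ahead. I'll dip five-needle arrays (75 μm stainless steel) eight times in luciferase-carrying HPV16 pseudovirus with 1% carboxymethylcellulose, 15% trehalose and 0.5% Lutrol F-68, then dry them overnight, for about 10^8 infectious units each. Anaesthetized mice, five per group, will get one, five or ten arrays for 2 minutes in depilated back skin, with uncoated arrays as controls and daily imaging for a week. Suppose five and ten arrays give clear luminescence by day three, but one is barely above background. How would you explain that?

The obvious reading is a dose response. One, five and ten arrays carry nominally 10^8, 5 × 10^8 and 10^9 infectious units, and more arrays also make more punctures through which particles can reach susceptible cells. Only a small fraction of particles will transduce a cell, so one array can give a signal near the imaging limit while five or ten times as much is clearly visible. Day three also fits the time papillomavirus particles need to enter cells and express a reporter.

What could undo this is the coating staying on the steel during a two-minute insertion. However, a thin film made mostly of trehalose, with a little carboxymethylcellulose and surfactant, should largely dissolve in tissue fluid within seconds to a few minutes. Clear luminescence in the higher groups shows that functional particles did enter the skin. Every array also has the same coating and insertion time, so any fraction left behind should be similar across groups. That would lower all the absolute doses while preserving the roughly 1:5:10 ratio. To explain your pattern separately, release would have to fail selectively when an array is used alone, and nothing here suggests that.

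The dose explanation holds. The arrays deliver functional reporter pseudovirus, one array sits near your detection limit, and five is the lowest tested number that gives a clear signal.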